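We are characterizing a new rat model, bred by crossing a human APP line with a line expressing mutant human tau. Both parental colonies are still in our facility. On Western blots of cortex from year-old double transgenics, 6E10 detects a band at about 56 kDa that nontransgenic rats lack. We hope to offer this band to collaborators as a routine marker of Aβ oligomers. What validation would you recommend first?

Most people would first run a secondary-only blot and, finding it clean, accept the band. That addresses IgG, but leaves open which transgene is responsible. In mice, mutant human tau without human APP can yield a 6E10 band around 55 kDa. Cross-reaction with tau is an unconfirmed explanation based on one line, so you need to check rats directly.

Your key sample is cortex from the tau-only parental line, matched for age and extraction. Run it beside double-transgenic, APP-only and nontransgenic cortex and synthetic Aβ. Probe replicate blots with 6E10, secondary alone and a total human tau antibody. A negative tau-only lane counts only if it contains at least as much tau as the double transgenics.

A band in that lane cannot be human Aβ. If it needs 6E10 and aligns with tau, suspect cross-reactivity and hold back the marker. Do not subtract the signal, since tau levels may differ. Identify the band by comparing tau depletion with mock depletion and testing recovery with Aβ40 or Aβ42 end-specific antibodies.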